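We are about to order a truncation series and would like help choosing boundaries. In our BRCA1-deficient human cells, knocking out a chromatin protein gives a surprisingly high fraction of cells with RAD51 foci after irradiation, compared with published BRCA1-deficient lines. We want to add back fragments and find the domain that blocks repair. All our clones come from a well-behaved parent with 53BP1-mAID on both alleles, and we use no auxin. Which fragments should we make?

Hold the order until you know how much rescue belongs to the knockout, because that is all an add-back can be expected to reverse. Loss of 53BP1 itself restores RAD51 loading in BRCA1-deficient cells, and an uninduced degron can reduce a protein to roughly a tenth, even without TIR1. The parent could look fine while its BRCA1-deficient descendants are strongly rescued. Plenty of tags are neutral, so check directly.

1. Blot tagged and untagged cells with anti-53BP1, matching cell cycle stage.
2. Score foci in BRCA1-deficient cells with and without your knockout, under both versions of 53BP1. Include the corresponding BRCA1-proficient controls.
3. Across independent cultures, calculate the knockout's gain in focus-positive fraction separately for each version.

If the gain persists in untagged cells, map there. Confirm reversal with the full-length protein, then cut between predicted folded domains. If rescue needs both changes, your map will describe function in the tagged background, so test whether normal 53BP1 expression reverses it. If the tag explains everything, this assay cannot locate your domain.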